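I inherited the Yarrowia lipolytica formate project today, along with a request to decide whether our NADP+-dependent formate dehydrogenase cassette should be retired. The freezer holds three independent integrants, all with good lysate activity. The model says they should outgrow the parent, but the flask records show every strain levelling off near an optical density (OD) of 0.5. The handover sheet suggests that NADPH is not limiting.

I can't conclude that from a tie. Formate inhibits complex IV and generates reactive oxygen species (ROS), and an over-reduced NADPH pool might make that worse. The cassette could be helping and harming equally, and neither lysates nor the model would tell me. What I most need is to see both strains under protection.

1. I'll grow the three integrants and three parent clones with and without 10 mg/L butylated hydroxytoluene, vortexed in from a 1,000-fold acetone stock. Controls get equal acetone. If the parent is inhibited, I'll cut the dose.

2. I'll stay in flasks, include carbon-free cultures and passage repeatedly, since reserves can fund about two doublings.

3. From final biomass, I'll compute I = (treated integrant / treated parent) / (untreated integrant / untreated parent), with a log-scale confidence interval. It must exceed one, and the treated integrants must beat the treated parent. An equal lift would just be general relief.

4. The idea rests on one evolved lineage, and other labs get mixed results, so I need my own stress readings. I'll stain separate samples for 30 minutes with 20 µM dichlorofluorescin diacetate (485/535 nm) and 200 nM MitoTracker Red FM (581/644 nm), normalizing to OD. Glycerol plus formate will do if cells are scarce. Masking predicts more ROS and less mitochondrial signal in the integrants, both reversed by treatment.

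5. I'll confirm any rescue by inducing the cells' own defenses with 10 µM menadione for six hours in preculture.

6. If it holds, the cassette stays. I'll try cytosolic superoxide dismutase or glutathione reductase alongside it, choosing by growth and ROS. I'll recheck the finished strain, since individually protective enzymes can raise ROS together, and measure dry weight per formate consumed before claiming yield.

Persistently high ROS would leave the question open. If they were never raised, or drop with no growth gain, I'll turn to in vivo flux, ATP and assimilation.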